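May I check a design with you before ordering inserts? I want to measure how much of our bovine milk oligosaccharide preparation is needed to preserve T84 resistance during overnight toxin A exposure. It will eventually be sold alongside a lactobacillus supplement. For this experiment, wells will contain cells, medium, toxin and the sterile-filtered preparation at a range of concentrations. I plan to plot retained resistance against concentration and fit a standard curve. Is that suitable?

A hasty result from one low concentration could wrongly label your preparation inactive, since a lactose-depleted whey fraction protects little by itself at 5 mg/mL. Your concentration series takes care of that.

A different difficulty arises when live lactobacilli share the well. With these oligosaccharides, *L. rhamnosus* protects T84 cells best from 10⁵ cfu/mL and not at all above 10⁷, so such combinations need tenfold inoculum titration under challenge. Your wells contain no live bacteria. There is no inoculum to overshoot, and protection from the oligosaccharides alone rises with concentration.

Record each well's baseline, pretreat for 2 hours, and allow about 20 hours with enough toxin to leave unprotected wells at 20% of baseline. Include untreated and toxin-only wells, with 20% MRS broth as a positive reference. Express final resistance as a percentage of baseline and fit your curve, quoting a half-maximal concentration only if the data define the plateau. The result will describe the preparation used alone.

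Order the inserts and run the ordinary dose–response you planned.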